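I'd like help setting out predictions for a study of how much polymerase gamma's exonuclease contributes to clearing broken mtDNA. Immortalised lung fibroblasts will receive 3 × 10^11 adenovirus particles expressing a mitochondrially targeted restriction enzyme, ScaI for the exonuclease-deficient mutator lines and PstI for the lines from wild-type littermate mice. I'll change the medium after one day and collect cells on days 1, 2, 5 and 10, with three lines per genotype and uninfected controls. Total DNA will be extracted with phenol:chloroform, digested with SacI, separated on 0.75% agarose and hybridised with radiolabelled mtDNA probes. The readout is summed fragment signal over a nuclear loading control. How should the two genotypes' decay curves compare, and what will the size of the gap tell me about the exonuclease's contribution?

Let's start with what a decay comparison relies on: equivalent substrates, made in a brief pulse, followed by removal alone. Here our substrates are made inside cells, by a different enzyme in each genotype. PstI cuts mouse mtDNA twice and leaves four-base 3′ overhangs, whereas ScaI cuts at more sites and leaves blunt ends.

Could that matter? Degradation starts at ends, so more and shorter pieces could plausibly shift clearance by roughly twofold, with end structure adding an uncertain effect. The extra ends should, if anything, speed clearance in the mutators, so they are unlikely to manufacture days of persistence. They can readily change the size of the gap, though, and that is what we want to interpret.

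We also lack a clean pulse. Changing the medium doesn't stop expression, and equal particle numbers of two viruses needn't give equal cutting. Our signal is production minus removal, so later or longer ScaI activity would resemble slower clearance. Neither uninfected controls nor the nuclear probe corrects this.

We should expect wild-type fragments to be largely gone within a day or two, possibly before our first sample, and mutator fragments to linger for days. But the gap will combine genotype with enzyme, so it won't measure the exonuclease's contribution. We should give both genotypes the same ScaI preparation, ideally repeating with PstI in both, and confirm comparable loss of intact mtDNA. Adding samples within the first day will then let us compare clearance of identical fragments.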